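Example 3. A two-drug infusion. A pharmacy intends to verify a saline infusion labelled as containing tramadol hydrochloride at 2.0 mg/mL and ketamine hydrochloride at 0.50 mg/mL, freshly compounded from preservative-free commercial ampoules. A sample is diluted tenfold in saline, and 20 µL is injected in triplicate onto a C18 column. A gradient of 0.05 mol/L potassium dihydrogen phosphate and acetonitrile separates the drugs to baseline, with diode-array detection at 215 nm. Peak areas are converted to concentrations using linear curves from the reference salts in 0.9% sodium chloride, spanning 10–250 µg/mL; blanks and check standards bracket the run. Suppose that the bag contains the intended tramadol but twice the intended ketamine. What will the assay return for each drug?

Your tenfold dilution gives 200 µg/mL tramadol hydrochloride and 100 µg/mL ketamine hydrochloride, so both fall within the curves, even with the doubled ketamine.

If the answer were wrong despite good blanks and check standards, the cause would have to be something only the sample experiences, such as an interfering ingredient or a handling loss. Many compounds absorb at 215 nm, but these ampoules are preservative-free, the infusion is fresh, the drugs are resolved, and samples and standards share a saline matrix. Simple buffer salts such as acetate would elute early. Both drugs are also freely soluble as hydrochlorides and unlikely to adsorb appreciably at these concentrations. Hiding the error would require losing about half the ketamine, whereas I'd expect a bias of roughly a few percent at most.

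Check standards also wouldn't reveal a mismatch between salt and base units, which is about 15% for ketamine. Here, though, both the label and the standards refer to the salts.

After correcting for dilution, you should get about 2.0 mg/mL tramadol hydrochloride, or 100% of label, and 1.0 mg/mL ketamine hydrochloride, or 200% of label. The assay will clearly reveal the compounding error.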